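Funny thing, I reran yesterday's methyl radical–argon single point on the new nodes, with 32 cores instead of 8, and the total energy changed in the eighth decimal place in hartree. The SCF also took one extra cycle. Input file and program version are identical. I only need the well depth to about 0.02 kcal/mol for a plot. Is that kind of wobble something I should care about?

No, that wobble is harmless, and you can keep either result. A change in the eighth decimal place is at most about 0.00006 kcal/mol. Your 0.02 kcal/mol target is about 0.00003 hartree, so you have a margin of several hundred times or more.

Changing the core count changes the order in which numbers are summed, and different processors can use different maths routines. The resulting rounding differences can leave the SCF just above its convergence threshold on one run and just below it on another. That gives you the extra cycle and a slightly different final energy. You can mix points from the old and new nodes on the same curve.

The well is only a few tenths of a kcal/mol deep, so these settings matter much more for your plot:

1. Use diffuse functions and counterpoise correction, because basis errors can easily exceed 0.02 kcal/mol. Comparing aug-cc-pVTZ with aug-cc-pVQZ at the minimum shows how converged you are, and midbond functions are a cheap way to improve it.

2. Use a method that describes dispersion accurately. Canonical CCSD(T) is affordable for five atoms and avoids local truncation errors. If you are using dispersion-corrected DFT, choose a fine grid and check the minimum against coupled cluster.

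3. Sample the minimum at about 0.1 Å spacing, and include one point at 15 to 20 Å to confirm that the interaction energy goes to zero.

If those are already covered, go ahead and make the plot. A system this small is unlikely to use 32 cores well, so you will probably finish sooner by running four points at once on 8 cores each.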